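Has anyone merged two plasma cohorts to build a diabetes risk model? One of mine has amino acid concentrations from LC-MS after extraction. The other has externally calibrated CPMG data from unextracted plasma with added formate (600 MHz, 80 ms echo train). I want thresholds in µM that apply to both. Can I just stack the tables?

Convert the NMR values to totals first. Extraction releases protein-bound metabolites, whereas CPMG loses their signal, by amounts that vary between people. With fast exchange, peak broadening reveals each loss.

Run matched protein-free standards. For each metabolite in each spectrum, find how many Hz wider it is at half height than its standard, and deduct formate's corresponding change to cancel shimming. Scale the concentration by 1 + 0.567 times the result. Confirm this single-instrument calibration with certified plasma before merging. Branched-chain amino acids may stay low, and vanished tryptophan cannot be recovered.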